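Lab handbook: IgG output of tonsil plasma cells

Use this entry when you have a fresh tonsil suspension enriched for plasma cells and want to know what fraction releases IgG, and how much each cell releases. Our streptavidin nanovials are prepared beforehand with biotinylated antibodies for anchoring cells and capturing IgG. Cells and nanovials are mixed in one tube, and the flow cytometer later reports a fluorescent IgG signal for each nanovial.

1. Clear dead cells on a density gradient, wash and chill. Cold slows secretion, but some release continues.
2. **Before the cells touch any nanovials, add unconjugated anti-IgG to 25 µg/mL**, about 1.4 µg in 5 µL for 250,000 cells in 50 µL. Otherwise, IgG in the shared liquid binds permanently to neighboring nanovials, and non-secretors appear positive. Biotinylated blocker could stick to the streptavidin.
3. Mix with 350,000 nanovials on ice for 30 seconds. Do not wash first, because the blocker is needed now.
4. Add 1 mL of cold, biotin-free medium and rest on ice for one hour so that cells attach.
5. Rinse twice with 1 mL of cold buffer on a 20 µm strainer, since leftover blocker would steal real signal. Recover the nanovials cold.
6. Rotate in warm, blocker-free medium at 37 °C for **30 minutes**, then stain on ice. Longer capture can saturate nanovials and hide differences.

The dose has had little testing. Pilot it against unblocked loading, looking for dimmer IgM and IgA cells and an intact bright population.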